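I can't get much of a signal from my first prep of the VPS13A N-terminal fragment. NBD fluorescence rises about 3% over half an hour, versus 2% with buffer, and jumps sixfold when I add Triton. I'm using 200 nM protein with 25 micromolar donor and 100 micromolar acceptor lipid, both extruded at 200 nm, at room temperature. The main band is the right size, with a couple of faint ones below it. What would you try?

My best bet is that the fragment isn't holding the two membranes together. It lacks the C-terminal regions that help full-length VPS13A bind a second membrane, and transfer by untethered fragments can be very slow. The sixfold Triton jump shows that your donors are well quenched, and your concentrations are reasonable.

If the protein has a His tag, put about 5% nickel-chelating lipid in the donors and 20 to 30% PS in the acceptors to encourage binding. Leave out EDTA and keep imidazole and DTT low. The more dependable arrangement is a His tag at one end and a PI(4,5)P2-binding PH domain at the other, with 5% PI(4,5)P2 in the acceptors.

The next suspect is the liposomes, since large, PC-rich vesicles are poor substrates for many of these proteins. Include about 30% DOPE and extrude at 50 to 100 nm, or sonicate. Run at 30 °C with 100 to 150 mM salt.

Third, the protein may be aggregated, which a gel won't reveal because the cut end of the groove can be sticky. Spin it hard and run size exclusion, keeping the peak that elutes after the void. I wouldn't chase the faint bands yet, unless an anti-His blot suggests that the tag is being lost.

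To sort these out in an afternoon, compare old and new liposomes with 0, 0.2 and 1 micromolar freshly spun protein, adding a known transfer protein if you can borrow one. Start reading immediately so you don't miss a fast rise. A response only with the new liposomes implicates membrane binding, which you can confirm by flotation. Once you have a signal, check that it needs acceptors, and use dithionite protection to exclude fusion.

If everything stays flat, incubate the protein with NBD lipid and look for comigration on a native gel. Binding without transfer argues for better tethering, while no binding would send me to a longer fragment or different boundaries.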